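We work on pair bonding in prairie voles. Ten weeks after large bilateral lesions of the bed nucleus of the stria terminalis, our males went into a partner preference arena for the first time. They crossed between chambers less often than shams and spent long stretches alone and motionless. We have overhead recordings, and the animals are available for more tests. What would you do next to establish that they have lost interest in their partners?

Immobility on video can look the same whether an animal is resting, having a subtle seizure or recovering from one. That matters because this nucleus is largely inhibitory, and destroying its GABAergic cells can make mice epileptic in a month or two, with new environments apparently provoking episodes. Whether voles respond similarly is uncertain, so measure it.

Start by reviewing coded videos for facial twitching, nodding, forelimb clonus, rearing with clonus and falls, and look up unexplained deaths. Then obtain the essential evidence, which is synchronized video-EEG from lesioned and sham males over several days at home, the move and a test in an unfamiliar arena. Compare each motionless stretch with baseline and sham traces, looking for spikes or high-amplitude discharges that give way to flattening.

Report the proportion that seize. Calculate partner contact both including and excluding the time from each seizure's onset until the EEG recovers. A persistent deficit might still stem from epilepsy, while one quiet session cannot exclude rare or deep events. Hold off on claiming lost attachment until you have assessed this.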